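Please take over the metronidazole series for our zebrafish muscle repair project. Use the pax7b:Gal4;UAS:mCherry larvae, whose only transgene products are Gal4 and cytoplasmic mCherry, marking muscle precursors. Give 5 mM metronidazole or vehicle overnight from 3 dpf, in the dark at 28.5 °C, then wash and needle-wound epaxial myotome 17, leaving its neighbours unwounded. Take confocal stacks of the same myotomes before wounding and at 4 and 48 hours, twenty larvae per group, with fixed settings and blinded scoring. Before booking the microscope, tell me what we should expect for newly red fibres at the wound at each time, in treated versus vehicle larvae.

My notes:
Metronidazole series, precursors labelled, needle wound: this reads like an ablation experiment, where treated larvae would lose their red cells and make few red fibres. But what would kill the cells here? The drug is a prodrug, and targeted killing depends on a bacterial nitroreductase, often supplied as an mCherry fusion. These larvae make only Gal4 and plain mCherry. Neither activates it, so the pax7b cells should survive as well as their neighbours.

Could the drug slow repair anyway? Gut bacteria can reduce it, but they are sparse at this age and would not direct damage to muscle precursors. Overnight exposure at 5 mM is generally tolerated, darkness limits photochemistry, and it is washed out before wounding. A slight nonspecific delay is possible, but I see no route to a large deficit.

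Next, what makes a fibre turn red? A labelled precursor either fuses with an existing fibre or differentiates into a new one, bringing mCherry and Gal4 with it. Recruitment, division and fusion mostly take a day or more, so four hours is too early. Torn precursors might spill protein, but it should disperse too much to fill a fibre brightly. By 48 hours, repair should be well under way.

Normal growth also adds red fibres, and Gal4 labelling varies between larvae. The prewound stacks let me exclude fibres that were already red, while the unwounded neighbours show how much is added without injury. Those complications are therefore covered.

My forecast is essentially no newly red fibres at four hours in either group, then a clear increase at the wound by 48 hours, above neighbouring myotomes and similar in treated and vehicle larvae. I am very confident there will be no targeted ablation, and somewhat less sure of the exact timing. Before booking, I will ask whether this is meant as the drug-only control. It suits that purpose, but testing whether repair needs these cells requires a line expressing nitroreductase.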